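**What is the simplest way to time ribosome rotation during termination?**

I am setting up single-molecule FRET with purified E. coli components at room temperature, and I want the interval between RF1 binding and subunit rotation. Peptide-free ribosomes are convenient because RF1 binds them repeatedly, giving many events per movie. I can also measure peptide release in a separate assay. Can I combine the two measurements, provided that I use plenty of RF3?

Time the first RF1 binding on ribosomes that still hold peptidyl-tRNA, and keep those events separate from all later ones. First termination includes an apparent activation step that rebinding bypasses. Plenty of RF3 will not eliminate it, and peptide release, at roughly half a second, cannot account for it.

For very short peptides at 20°C, expect about 30 s, whereas your combination would predict a few seconds at most. At 30°C the whole wait is about 1 s and the correction is small, so measure and control your actual stage temperature.

Collect about six minutes at 10 frames per second, with dyes that survive around 300 s. Omit ribosome recycling factor in one experiment to see both kinds of binding. At saturating RF3, subtracting the mean later wait from the mean first wait estimates the activation time.

These figures come from short peptides and a single stop codon, so check your construct in bulk. With excess termination complexes and saturating RF3, divide active RF1 by the initial peptide release rate. The result should roughly match your first-binding wait.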